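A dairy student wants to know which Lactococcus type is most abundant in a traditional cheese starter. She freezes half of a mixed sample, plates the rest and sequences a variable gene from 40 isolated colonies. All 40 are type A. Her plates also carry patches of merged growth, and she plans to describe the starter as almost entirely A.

**1. What should she do first?** She should deeply sequence amplicons of that gene from both the bead-beaten frozen starter and a sweep of all plate growth, merged patches included. She needs diluted DNA, triplicate high-fidelity PCRs and blanks, followed by artefact removal and comparison of exact variants at equal, adequate depth. Direct reads estimate abundance, subject to PCR bias, while the sweep shows what grows.

**2. Why are 40 matches insufficient?** The 95% limit, 1 − 0.05^(1/40), or about 7%, concerns pickable colonies alone. In Campylobacter, matching picks can all come from a minority type while another abundant type grows on the same agar. Whether her starter behaves likewise needs checking, and more picks cannot settle it.

**3. Suppose type B makes up 40% of both read sets. What follows?** Fair picking would miss B with probability (1 − 0.4)^40, about one in a billion. The disagreement is systematic, and B evidently grows. Her picks established only that A is present.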